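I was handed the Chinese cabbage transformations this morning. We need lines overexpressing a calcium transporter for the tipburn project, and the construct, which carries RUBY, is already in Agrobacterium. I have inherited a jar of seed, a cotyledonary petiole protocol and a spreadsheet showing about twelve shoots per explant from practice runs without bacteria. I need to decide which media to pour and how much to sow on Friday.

I shouldn't budget on twelve. Infection alone could take away a third to two thirds of that, so I'll sow as though I'll get six.

The decision that can't wait is the germination medium, because that is where the 50 µM tenoxicam has to go. My instinct would be to put an immune suppressant in with the bacteria, but it doesn't help there, or in the shoot plates. Given to the seedlings, it might add a third or so to my shoot count. All later plates will be free of it.

The spreadsheet can't settle my NAA level either, since infection pushes the optimum up. I'll spread dipped explants over the inherited concentration and three higher ones, leaving cytokinin alone.

The pretreatment isn't widely validated, so I want three sets of 50 explants each from treated and solvent-only seedlings, plus some undipped ones. At four weeks I'll calculate total shoots and red shoots per explant. I'll also note each red shoot's parent explant, since neighbours could be the same event.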